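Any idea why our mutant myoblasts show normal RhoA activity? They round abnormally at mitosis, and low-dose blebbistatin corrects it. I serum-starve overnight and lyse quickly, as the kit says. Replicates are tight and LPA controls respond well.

My best bet is that your assay is working but sampling the wrong cells. Overnight starvation leaves very few in G2 or mitosis, and even serum-fed lysates can average away a change confined to one phase. I'd consider three explanations, in this order:

1. The RhoA change is specific to G2 or mitosis. The phase is uncertain in myoblasts, so keep both genotypes in growth medium and compare asynchronous, G1/S (double thymidine) and G2 cultures. For G2, pilot about 9 µM RO-3306 for 16 to 20 hours, checking DNA content and survival. Lyse before release, since mutants may enter mitosis at a different rate. For mitosis, enrich with 5 µM STLC for four to six hours and collect by shake-off, provided the mutants survive arrest. Pellet briefly in the cold, lyse immediately, and match protein and mitotic fraction. Avoid nocodazole, which activates RhoA through GEF-H1.

2. Active RhoA is misplaced, which a lysate averages out. Image an anillin-based or rhotekin-based sensor through division, or stain RhoA after fixing in ice-cold 10% TCA for 15 minutes.

3. RhoA really is normal. Blebbistatin rescue shows that the defect needs myosin, which also fits reduced myosin phosphatase activity, increased MLCK activity or weaker adhesion.

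Before using more kit, stain unsynchronized, serum-fed cultures for phospho-Ser19 myosin light chain, F-actin and DNA. Compare cortical to cytoplasmic intensity in about 30 metaphase cells per genotype in each of three experiments, washing gently because mitotic cells detach. Check interphase cells too, since the change may precede mitosis.

If phospho-myosin is raised or uneven, pursue the first two. Should RhoA still look normal, blot G2 and mitotic lysates for inhibitory MYPT1 phosphorylation. If phospho-myosin is normal, look at paxillin and phospho-ERM for altered adhesion or cortical attachment.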